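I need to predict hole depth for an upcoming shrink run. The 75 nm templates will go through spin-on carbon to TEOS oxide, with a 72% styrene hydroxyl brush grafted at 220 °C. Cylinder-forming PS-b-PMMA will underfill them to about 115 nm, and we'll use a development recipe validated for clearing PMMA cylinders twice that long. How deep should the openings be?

Incomplete development comes to mind first, but the recipe has ample reach. I'm less sure that the cylinder spans the fill, because it is guided by one material and stands on another. Surfaces can disagree despite sharing a coating, and a base that attracts one block can make the chains form horizontal layers beneath the upright structure. Subtracting only the brush would give me about 110 nm, overstating the depth and starving the breakthrough etch.

This brush can leave TEOS PMMA-wetting even as it makes carbon PS-wetting, maybe through sparser attachment. The oxide acquires a separate PMMA coat, and the cylinder stops on the PS piled above it. My working estimate is therefore about 70 nm of opening over some 45 nm of polymer.

That depends on fill and grafting, so I'll get cross-sectional TEM after development. Then I'll divide the actual residue by the in-hole directional oxygen etch rate, add overetch, and verify the mask margin before etching oxide.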